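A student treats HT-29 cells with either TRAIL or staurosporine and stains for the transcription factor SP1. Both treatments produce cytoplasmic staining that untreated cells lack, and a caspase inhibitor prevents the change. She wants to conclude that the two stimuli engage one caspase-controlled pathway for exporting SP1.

**1. Does the inhibitor establish specific regulation?**

No. Blocking death could also prevent general leakage from the nucleus.

**2. What should she add?**

She should stain a similarly sized nuclear relative, such as SP3, in untreated cells and under both stimuli, matching labeling and timing and sampling before rupture.

**3. Suppose SP3 stays nuclear with TRAIL but leaves with staurosporine. What follows?**

TRAIL releases SP1 selectively relative to SP3, whereas release by staurosporine is not specific to SP1. Each stimulus needs its own verdict, so matching SP1 images cannot establish one pathway.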